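Gut-lining cultures are meant to reproduce the intestine in a dish. Under low oxygen, normal amounts of bile can destroy a sterile lining, yet leave it intact alongside gut bacteria, which are also damaging alone. This mutual protection is unexplained.

Similarly, targocil halts Staphylococcus aureus in broth by blocking export of a wall polymer. In human serum, much larger doses can fail to stop that polymer building up. Here too, the reason for the difference remains unknown.

Both systems look more vulnerable in the simpler setting.

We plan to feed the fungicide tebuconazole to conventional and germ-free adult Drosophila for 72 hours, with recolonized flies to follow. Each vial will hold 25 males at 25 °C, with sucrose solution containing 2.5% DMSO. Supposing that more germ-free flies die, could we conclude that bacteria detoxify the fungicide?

One group again lives in pared-down conditions, where any ingredient may become harder to bear.

| Simpler setting | Fuller setting | Challenge |
|---|---|---|
| Sterile lining | Colonized lining | Bile |
| Broth | Serum | Targocil |
| Germ-free fly | Conventional fly | DMSO |

Solvent deaths could therefore imitate a loss of detoxification, and the conclusion would be unsafe.

For unknown reasons, 2.5% DMSO alone can kill germ-free adults while conventional flies survive. A solvent-free control detects this but cannot salvage the comparison. Begin with 0.25% in all groups, made from 400× stocks. Check vehicle against solvent-free survival in every condition, even after recolonization, and reduce the solvent if they diverge. Then measure the fungicide's effect against each condition's own vehicle.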